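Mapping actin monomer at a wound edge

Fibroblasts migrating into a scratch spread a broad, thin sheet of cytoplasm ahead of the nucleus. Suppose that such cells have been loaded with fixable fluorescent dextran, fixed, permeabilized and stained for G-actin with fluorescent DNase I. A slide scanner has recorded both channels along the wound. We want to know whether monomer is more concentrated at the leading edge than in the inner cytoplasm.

Dividing by dextran corrects for thickness, but the numerator still contains more than monomer. DNase I also labels filament pointed ends and mitochondria, and neither is evenly distributed. Their contribution must be measured in each region, using sister cells from which soluble actin has been washed out before fixation.

1. For each condition, prepare two sister groups of about a dozen cells, and repeat across cultures.
2. Fix the dextran-loaded group in formaldehyde, then permeabilize it.
3. Extract the other group alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, with osmolarity matched to the cells. Wash once and fix.
4. Stain both with 5 µg/mL DNase I, scan identically and subtract background. Exclude nuclei, where the probe binds DNA.
5. In fixed-first cells, mask pixels with negligible dextran. Calculate R = DNase I/dextran and E = R(edge)/R(inner).
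6. For each region, calculate f = mean extracted DNase I/mean fixed-first DNase I. Leave dextran out, since extraction removes it.
7. Report f beside E. A larger inner f means that E probably understates enrichment, whereas a larger edge f means that enrichment could be an artifact.
8. Estimate soluble signal as R × (1 − f), bootstrapping both groups. This unvalidated correction assumes complete monomer removal and preservation of other sites, so also give uncorrected values.

In growth cones the residual tends to be greatest centrally, where mitochondria bind probe and exclude dextran. That evidence is narrow, and fibroblasts may differ.

Image a fixed cell before and after permeabilization to confirm that dextran loss is uniform. Treatment with 500 nM jasplakinolide for six minutes should flatten a turnover-dependent gradient. The result gives neither absolute concentration nor the fraction able to polymerize.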